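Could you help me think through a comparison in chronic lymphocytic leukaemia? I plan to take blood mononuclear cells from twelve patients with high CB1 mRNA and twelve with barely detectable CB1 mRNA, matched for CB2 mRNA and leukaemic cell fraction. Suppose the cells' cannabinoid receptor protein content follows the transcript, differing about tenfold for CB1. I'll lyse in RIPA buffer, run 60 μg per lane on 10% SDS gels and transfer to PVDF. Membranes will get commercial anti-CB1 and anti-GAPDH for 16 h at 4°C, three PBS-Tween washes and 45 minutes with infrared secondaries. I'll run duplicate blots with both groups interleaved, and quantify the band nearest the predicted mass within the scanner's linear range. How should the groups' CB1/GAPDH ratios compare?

I'll start with what the scanner responds to, which is antibody retained at a given position on the membrane. That signal represents CB1 only if CB1 supplies most of the binding there, and nothing in this plan establishes that.

What else could supply it? CB2 is plentiful in B cells, but the receptors differ considerably in the terminal regions usually used as immunogens, so I'm more concerned about unrelated proteins. CB1 is a scarce membrane receptor in blood cells, probably even in the high group, while 60 μg of whole lysate puts a great deal of other protein near 50 to 55 kDa. Commercial CB1 antibodies are notoriously prone to giving plausible bands in material lacking the receptor. If there were no CB1 at all, I would probably still find a band near the predicted mass and quantify it.

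How much background would matter? If true CB1 contributes ten units in one group and one in the other, ten units of shared background reduce the difference to about 1.8-fold, and fifty reduce it to about 1.2-fold. With such a scarce target and an unvalidated antibody, that much is quite plausible. Interleaving, linear scanning and GAPDH normalisation cannot remove it.

The real receptor may also be missing from the chosen band. Glycosylation shifts and spreads it, and boiling can aggregate it, leaving a sharp unrelated band as the obvious candidate.

I therefore expect similar, overlapping CB1/GAPDH ratios, far short of the true tenfold difference, although a specific antibody could do better. I wouldn't read that as protein failing to follow transcript. Before using patient material, I'd test the antibody on CB1-knockout and CB1-transfected cells, ideally of B-cell origin, using gently warmed samples and dilutions down to endogenous levels. Peptide blocking is insufficient because it also removes cross-reactive binding. If no band proves CB1-dependent, I'd use targeted mass spectrometry or CB1-selective radioligand binding.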